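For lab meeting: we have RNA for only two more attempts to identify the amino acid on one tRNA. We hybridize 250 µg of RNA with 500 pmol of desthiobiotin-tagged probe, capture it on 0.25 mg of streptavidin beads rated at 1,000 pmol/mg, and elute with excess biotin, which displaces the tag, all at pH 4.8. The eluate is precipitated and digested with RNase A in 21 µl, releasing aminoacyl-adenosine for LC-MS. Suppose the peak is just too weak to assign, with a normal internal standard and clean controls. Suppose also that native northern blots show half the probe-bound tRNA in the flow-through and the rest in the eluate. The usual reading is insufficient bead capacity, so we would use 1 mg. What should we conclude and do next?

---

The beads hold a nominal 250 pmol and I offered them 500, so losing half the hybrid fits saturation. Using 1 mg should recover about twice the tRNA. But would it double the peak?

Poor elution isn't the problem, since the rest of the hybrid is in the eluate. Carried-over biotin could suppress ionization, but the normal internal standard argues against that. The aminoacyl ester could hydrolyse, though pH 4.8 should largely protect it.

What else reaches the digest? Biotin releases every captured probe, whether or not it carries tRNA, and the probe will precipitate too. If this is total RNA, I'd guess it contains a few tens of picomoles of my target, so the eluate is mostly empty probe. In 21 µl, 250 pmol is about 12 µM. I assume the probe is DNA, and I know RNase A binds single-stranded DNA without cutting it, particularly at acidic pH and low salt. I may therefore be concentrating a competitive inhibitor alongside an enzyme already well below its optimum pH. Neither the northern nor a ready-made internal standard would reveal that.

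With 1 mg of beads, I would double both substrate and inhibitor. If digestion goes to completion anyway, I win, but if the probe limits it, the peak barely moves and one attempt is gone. Is there any sign that I am in the second situation? I already see product with probe present, each tRNA needs just one cleavage at its accessible 3′ end, and these digests ordinarily contain far more RNase A than that requires. Nothing observed suggests that the enzyme is limiting, and doubling substrate and competitor together should not reduce the amount released. That is too little reason to alter a hybridization that works, when the blot shows me where half my material goes.

The other thing that grows is the bead pellet, which will be four times larger. That might matter if I digested on the beads in such a small volume, but I elute first, and the northern shows that the captured hybrid comes off. Excess biotin will occupy the additional sites and prevent the tag from rebinding. After precipitation, the RNA goes into the same 21 µl with no beads present, so they can neither hinder the enzyme nor retain its product.

My proposal for the meeting is that the usual reading is right. We should run the next attempt with 1 mg of beads, giving twofold nominal capacity over the probe, and keep everything else the same. I expect recovery to roughly double, which may well be enough for a peak that only just falls short.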